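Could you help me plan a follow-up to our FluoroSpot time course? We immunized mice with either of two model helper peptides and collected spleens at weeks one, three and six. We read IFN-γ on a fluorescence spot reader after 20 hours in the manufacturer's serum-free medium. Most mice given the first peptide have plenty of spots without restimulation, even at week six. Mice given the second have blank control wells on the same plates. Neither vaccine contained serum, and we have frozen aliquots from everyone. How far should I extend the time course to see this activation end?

Use those aliquots before adding time points, because the secretion may be starting in your plate. A serum-free formulation can still contain proteins such as albumin. If the first peptide primed cells that also react to an ingredient, you could see spots for as long as those cells persist, however quiet they were in the mouse. The second group would stay blank, and serum-free vaccines would offer no protection. Fluorescent detection changes none of this.

First, make a comparison medium of base RPMI, 2 mM glutamine, 0.1 mM nonessential amino acids, and your standard sodium pyruvate and penicillin-streptomycin. Leave out serum, albumin and serum replacements. Your incubation fits within its 24-hour working limit, but don't use it for longer cultures or other cells without testing.

Next, split each mouse's thawed cells between this and the manufacturer's medium, covering both groups and all harvests. This pairing matters most, since comparing thawed cells in RPMI against your old fresh counts would leave freezing as an explanation. Keep each half in its own medium for resuspension, peptide dilution and topping up.

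Then give each half three conditions: no peptide, an irrelevant peptide and the immunizing peptide. Start at 400,000 cells per well and 20 µg/mL peptide, and read at 20 hours with identical settings. For every mouse in each medium, tabulate no-peptide spots and the difference between immunizing-peptide and no-peptide spots.

Should the background reappear only in the commercial medium, with recall intact in RPMI, call it medium-dependent and move the whole time course to RPMI. Should recall vanish too, check viability and a positive control. Should background stay high in both, later harvests become reasonable, although ongoing activation is still unproven.

This effect has only narrow supporting evidence and no identified ingredient, so let your own comparison decide. Meanwhile, report counts without describing the cells as activated at harvest.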